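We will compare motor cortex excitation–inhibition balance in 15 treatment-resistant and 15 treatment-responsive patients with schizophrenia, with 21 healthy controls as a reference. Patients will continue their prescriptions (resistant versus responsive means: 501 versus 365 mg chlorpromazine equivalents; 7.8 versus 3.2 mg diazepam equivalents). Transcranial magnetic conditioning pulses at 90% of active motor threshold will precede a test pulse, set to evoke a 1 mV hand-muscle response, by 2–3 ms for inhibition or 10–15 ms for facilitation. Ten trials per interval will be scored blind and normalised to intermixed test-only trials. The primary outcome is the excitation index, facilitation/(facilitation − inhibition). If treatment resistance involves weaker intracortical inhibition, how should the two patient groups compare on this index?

I'll take both measures as conditioned-to-test amplitude ratios, so weaker inhibition means a larger inhibition value, I. The index F/(F − I) equals 1/(1 − I/F). With facilitation at an illustrative 1.4, moving I from 0.4 to 0.7 raises it from 1.4 to 2.0.

Could medication produce or reverse that difference? Benzodiazepines strengthen short-interval inhibition, so the resistant group's higher dose would tend to shrink the predicted gap, although any reduction in facilitation would partly offset this. The difference is only 4.6 mg of diazepam equivalents, presumably taken chronically with some tolerance. Antipsychotic effects on these measures are less consistent, and the doses differ modestly. Cancelling my example would require the extra medication to nearly halve the conditioned response, which seems unlikely, though it could blur a subtle effect.

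I also wonder about the denominator approaching zero. That requires the two ratios to nearly coincide, which should be uncommon with these intervals, and inspecting them separately would reveal it.

I would therefore expect a higher excitation index in the treatment-resistant group than in the responsive group, provided facilitation is similar. The separate inhibition ratios should confirm this by lying closer to 1 in resistant patients.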